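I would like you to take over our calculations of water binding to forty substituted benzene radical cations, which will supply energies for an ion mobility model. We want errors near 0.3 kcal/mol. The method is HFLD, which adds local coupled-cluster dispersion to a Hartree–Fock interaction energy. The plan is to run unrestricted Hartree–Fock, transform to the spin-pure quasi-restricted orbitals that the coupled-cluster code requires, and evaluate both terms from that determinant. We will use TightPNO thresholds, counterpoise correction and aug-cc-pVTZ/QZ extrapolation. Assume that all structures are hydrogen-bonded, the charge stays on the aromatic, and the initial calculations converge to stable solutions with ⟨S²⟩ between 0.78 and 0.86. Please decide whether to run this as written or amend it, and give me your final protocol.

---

Let's see where 0.3 kcal/mol could get lost. Basis error and local truncation should be modest with counterpoise correction, triple/quadruple-zeta extrapolation and TightPNO. Charge sharing with water would trouble a method that adds only dispersion, but the charge stays on the ring and the contacts are hydrogen bonds. The solutions are stable, and the spin contamination doesn't suggest a seriously multireference problem.

That leaves the determinant supplying the Hartree–Fock term. Spin-pure sounds better, but quasi-restricted orbitals are built from the unrestricted solution without being reoptimized. Their energy lies above even the restricted open-shell minimum. In full coupled cluster this hardly matters, because single excitations and the remaining correlation repair the reference. HFLD retains only dispersion, so that repair never reaches the final energy.

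Would the penalty cancel on subtraction? Only if it were the same in the complex and the bare cation. With ⟨S²⟩ reaching 0.86, there is appreciable spin polarization to remove, plausibly worth several kcal/mol or more. Water perturbs the charge and spin distribution, and a change of a few percent in that penalty could consume our error budget. It would also vary with substituent, and counterpoise wouldn't remove it. I can't give its size, but I consider it a real risk.

Restricted open-shell optimization would avoid the unrelaxed orbitals, although it means finding and verifying new solutions. We already have stable, variational unrestricted energies at no extra cost. Dispersion is a smaller term and should tolerate the transformed orbitals well.

So I would amend the protocol. Take the Hartree–Fock interaction energy from the unrestricted calculations on the complex and fragments, and add only the dispersion obtained with quasi-restricted orbitals. Keep TightPNO and counterpoise, and extrapolate the two terms separately. I'm fairly confident this is the safer construction, but less sure it reaches 0.3 kcal/mol, since Hartree–Fock overestimates water's dipole. Before releasing all forty, compare four complexes spanning the substituents and spin contamination with basis-extrapolated CCSD(T), and quote the error that comparison supports.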